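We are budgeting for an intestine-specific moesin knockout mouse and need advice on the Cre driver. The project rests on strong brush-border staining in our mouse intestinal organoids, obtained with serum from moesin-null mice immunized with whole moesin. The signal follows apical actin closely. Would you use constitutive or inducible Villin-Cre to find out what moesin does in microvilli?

Hold off on either cross, because your staining may well be ezrin. Intestinal epithelium has abundant apical ezrin and little moesin, and moesin-null mice can make antibodies that bind ezrin despite expressing it themselves. Blot your organoids beside spleen for moesin, ezrin and radixin, using purified standards to compare amounts. Then stain wild-type, moesin-null and verified ezrin-depleted organoids identically. Choose a driver only if the apical signal depends on moesin. If it persists without moesin, you would be breeding mice on the strength of another protein's location.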